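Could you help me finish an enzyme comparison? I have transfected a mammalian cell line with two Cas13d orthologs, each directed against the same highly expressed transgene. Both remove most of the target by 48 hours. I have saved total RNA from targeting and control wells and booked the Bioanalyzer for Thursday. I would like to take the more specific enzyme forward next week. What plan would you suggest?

Let neither enzyme pass or fail on Thursday's traces. An ortholog can leave rRNA whole yet alter hundreds of genes, while a cleaner one occasionally fragments it.

Instead, express both from identical backbones with untargeted mCherry. Transfect three or four wells each with targeting and non-targeting guides, then image at one exposure after 48 hours. Divide each enzyme's background-subtracted targeting signal by its own control signal. Provided knockdown is similar, advance the ratio nearest one, checking the enzyme-by-guide interaction by two-way ANOVA. Validation is limited, so confirm close or critical calls with RNA-seq.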